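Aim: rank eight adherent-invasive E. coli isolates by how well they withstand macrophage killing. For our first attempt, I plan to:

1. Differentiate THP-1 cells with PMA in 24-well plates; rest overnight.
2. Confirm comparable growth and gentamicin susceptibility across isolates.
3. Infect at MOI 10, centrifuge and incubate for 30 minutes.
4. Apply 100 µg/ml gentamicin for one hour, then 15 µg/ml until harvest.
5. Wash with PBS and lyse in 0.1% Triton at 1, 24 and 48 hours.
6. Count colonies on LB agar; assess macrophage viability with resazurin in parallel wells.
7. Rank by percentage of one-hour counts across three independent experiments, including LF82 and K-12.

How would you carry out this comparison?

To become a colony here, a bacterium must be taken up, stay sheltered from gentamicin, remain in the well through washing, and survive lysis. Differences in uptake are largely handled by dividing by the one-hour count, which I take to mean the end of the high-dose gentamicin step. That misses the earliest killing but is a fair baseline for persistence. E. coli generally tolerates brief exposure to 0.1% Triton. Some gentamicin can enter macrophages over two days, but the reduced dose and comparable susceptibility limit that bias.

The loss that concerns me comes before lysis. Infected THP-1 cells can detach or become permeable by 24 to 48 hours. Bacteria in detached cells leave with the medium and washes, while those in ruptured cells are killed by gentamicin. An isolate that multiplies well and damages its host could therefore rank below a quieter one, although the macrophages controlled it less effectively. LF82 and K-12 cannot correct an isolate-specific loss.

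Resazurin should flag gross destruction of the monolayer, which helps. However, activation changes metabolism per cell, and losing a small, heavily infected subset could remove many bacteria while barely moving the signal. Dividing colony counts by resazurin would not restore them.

Can I count the departing bacteria themselves? Any measure of host damage leaves their number unknown, and under continuous gentamicin a bacterium that exits alive looks just like one the macrophage killed. Even modest differences in exit rate would compound over two days. Briefly removing the antibiotic would let me catch them, provided they do not multiply outside.

I would therefore add a release measurement. Two hours before the 24-hour and 48-hour harvests, I would wash twice, plate the last wash and add antibiotic-free medium, then plate the whole supernatant and the lysate from each well. I would also check each isolate for growth by timed counts of macrophage-free supernatant, shortening the window if needed. I would rank by retention with the released fraction alongside, and would not call an isolate easily killed if its release is high.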